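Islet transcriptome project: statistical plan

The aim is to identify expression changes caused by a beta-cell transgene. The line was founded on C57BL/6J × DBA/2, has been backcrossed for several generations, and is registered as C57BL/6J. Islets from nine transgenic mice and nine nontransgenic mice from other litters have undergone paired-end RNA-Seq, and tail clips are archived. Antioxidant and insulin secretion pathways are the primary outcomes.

Before treating the groups as background matched, we will establish all eighteen Nnt genotypes. A registered strain name can conceal an intact founder allele, as it can in K18-hACE2 mice from Jackson. An uneven distribution of this redox gene could then be mistaken for a transgene effect.

Because deleted Nnt is still transcribed, we will bypass gene counts and search raw reads for exact 31-base matches to exons 2 and 9 of a full-length transcript, having verified that exon 9 is inside the deletion. Each matching pair counts once.

Animals with both exons well supported are carriers. Abundant exon 2 without exon 9 indicates homozygous deletion, provided E is comfortably above five. Here E is half the exon 2 count multiplied by the exon 9/exon 2 ratio of comparably prepared carriers. Poorly covered animals remain unknown. Tail PCR for both alleles will decide doubtful cases and zygosity.

Genotype will be recorded apart from pedigree and enter the model if it varies independently of transgene status. Otherwise, we will declare the two confounded. Any association with Nnt may also reflect other founder genes.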